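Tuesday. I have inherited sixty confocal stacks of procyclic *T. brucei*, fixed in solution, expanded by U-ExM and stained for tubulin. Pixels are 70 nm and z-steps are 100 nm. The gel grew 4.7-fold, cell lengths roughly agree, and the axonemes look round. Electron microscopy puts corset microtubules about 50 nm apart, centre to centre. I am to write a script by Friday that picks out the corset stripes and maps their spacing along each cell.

Before fixing any filter, I must measure the period with a wide search. Multiplication gives 235 nm, but this corset tends to come out near 300 nm, an apparent sixfold expansion. A tight window around 235 nm would miss it. The cell lengths and round axonemes cannot vouch for the corset, since structures within one cell can expand differently.

I'll take about ten flat patches near the coverslip and average only the corset planes. In each Fourier transform, I'll search perpendicular to the microtubules over 0.8–2 times the prediction, about 190–470 nm, and note the dominant band's limits as 1/frequency. Transforming that band back should give me the stripes, while the remainder should mostly lack them.

Only then will I centre the script's window on my mean, with enough width for all the patches. I expect something like 240–380 nm, though the evidence for that is narrow and my own patches will decide.

My report will list measured period divided by 50 nm beside the gel factor. I'll call that ratio apparent, because the electron microscopy reference may have shrunk.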